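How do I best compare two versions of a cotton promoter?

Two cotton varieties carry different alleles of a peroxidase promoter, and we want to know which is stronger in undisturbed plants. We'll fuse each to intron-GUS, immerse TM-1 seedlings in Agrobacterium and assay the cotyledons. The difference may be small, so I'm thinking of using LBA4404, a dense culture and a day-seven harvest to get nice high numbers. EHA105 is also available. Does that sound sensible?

You could end up calling an allele stronger when it is merely more responsive to inoculation. LBA4404 can yield around four times the GUS activity of EHA105, but it also induces the wound marker GhWRKY40 more. Extra bacteria and a late harvest each affect that marker about as much as strain does, so all three of your choices add stress.

Put both alleles in EHA105 and get your extra signal from 0.01% Tween 20, which causes no further marker induction. Don't substitute Silwet L-77, which does.

Soak seven-day-old, surface-sterilized seedlings for two hours in degassed half-strength MS (pH 5.8, 3% sucrose, 165 µM acetosyringone). Apply 0.7 kg/cm² vacuum for two minutes while they are still free of bacteria, since the combination is lethal. Resuspend each culture in that medium plus Tween, matching them at an OD600 between 0.8 and 1.0. Shake the seedlings in it at 25 °C and 120 rpm for five hours and wash twice. Grow them on solid half-strength MS with 50 µg/mL kanamycin and 50 µg/mL rifampicin, omitting cefotaxime, with 16-hour days at 26/20 °C. Harvest on day five, as two more days roughly doubles the marker.

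About 60% of seedlings transform, so prepare plenty and never judge an allele by one blank. Compare 4-MU per minute per milligram of protein after subtracting a same-strain promoterless control. For each allele, report GhWRKY40 induction over mock as 2^(−ΔΔCt), using GhUBQ7 as the qRT-PCR reference.

LBA4404's lead may be much smaller for your promoter. To settle the choice, test both strains with the allele you expect to be weaker, 35S intron-GUS, and promoterless and mock controls, on three or more seedlings each. Consider LBA4404 only if EHA105 misses background, both constructs gain similarly, and the marker level is acceptable. A gain confined to your allele suggests infection-driven expression. In that case, or with no gain, compare the alleles in EHA105.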